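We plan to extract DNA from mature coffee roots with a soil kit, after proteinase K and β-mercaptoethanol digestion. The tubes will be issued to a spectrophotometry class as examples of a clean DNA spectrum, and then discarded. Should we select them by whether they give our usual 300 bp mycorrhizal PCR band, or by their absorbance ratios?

Selecting by a fixed score can lose good material when the score only stands in for the quality you want. That happens in mycorrhizal detection, where coffee-root kit extracts with A260/280 near 1.1 can amplify and slightly better-scoring CTAB extracts can fail. There, the method and a trial PCR should decide.

Your class, though, needs the clean spectrum itself. An extract with poor ratios is unsuitable by definition, however well it amplifies, so there are no hidden successes among the rejects.

Select by absorbance as usual. Blank with the elution buffer, and choose tubes with a clear peak at 260 nm, A260/280 around 1.8 and the highest A260/230.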